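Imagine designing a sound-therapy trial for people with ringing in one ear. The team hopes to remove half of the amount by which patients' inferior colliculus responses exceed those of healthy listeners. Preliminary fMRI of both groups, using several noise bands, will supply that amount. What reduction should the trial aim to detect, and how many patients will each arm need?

A person's response is the mean percent change over voxels selected by rule V inside outline O. The patient-control gap is therefore D(O,V), and the target reduction is D(O,V)/2.

For outcome standard deviation s(O,V), 80% power and two-sided 5% testing, each arm needs approximately

n = 16s²/(D/2)² = 64(s/D)².

Using one analysis assumes that O and V leave these quantities alone. Yet in one-sided tinnitus, changing O alone can shift the left colliculus response, and changing both can cost the gap its significance. Purely proportional scaling would alter the target and cancel out of n, but such scaling is only a possibility, so measure both D and s.

To separate two inputs, move one at a time. Begin with O, probably the stronger: compare template outlines with individual ones traced blind to group, under one model and voxel rule. Then hold O and compare the top 10% per condition with a fixed top 10% from the all-sounds-against-silence F-test.

If the gaps agree within tight confidence intervals, adopt half their common value. Otherwise, list the targets as provisional and cost the trial using the smallest D/s.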